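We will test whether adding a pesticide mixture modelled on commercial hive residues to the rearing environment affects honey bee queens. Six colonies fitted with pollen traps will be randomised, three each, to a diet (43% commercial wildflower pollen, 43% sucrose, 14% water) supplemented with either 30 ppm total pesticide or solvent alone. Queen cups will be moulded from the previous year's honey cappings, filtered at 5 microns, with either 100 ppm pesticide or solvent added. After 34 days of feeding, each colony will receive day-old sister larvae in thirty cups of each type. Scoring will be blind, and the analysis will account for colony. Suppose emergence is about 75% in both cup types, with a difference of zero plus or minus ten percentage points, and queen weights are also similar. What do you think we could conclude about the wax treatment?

A null result could mislead if the control materials were already heavily contaminated, since beeswax and pollen are rarely free of pesticides. However, cappings are relatively clean wax, with residues of roughly a few ppm or less, far below the added 100 ppm. Background in pollen is usually lower still, and both cup types share the same diet within each colony. To mask an effect, those traces would have to cause nearly all the harm that the full dose could, which fits poorly with an ordinary emergence rate of 75% for grafted queens.

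The wax comparison is also well arranged. There are 180 cups of each type, and every colony rears both, so differences in nursing largely cancel.

We could conclude that adding this mixture to cup wax at 100 ppm had no detectable effect on queen emergence or weight under these rearing conditions. The interval argues against an emergence loss greater than about ten percentage points, although a smaller one remains possible.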